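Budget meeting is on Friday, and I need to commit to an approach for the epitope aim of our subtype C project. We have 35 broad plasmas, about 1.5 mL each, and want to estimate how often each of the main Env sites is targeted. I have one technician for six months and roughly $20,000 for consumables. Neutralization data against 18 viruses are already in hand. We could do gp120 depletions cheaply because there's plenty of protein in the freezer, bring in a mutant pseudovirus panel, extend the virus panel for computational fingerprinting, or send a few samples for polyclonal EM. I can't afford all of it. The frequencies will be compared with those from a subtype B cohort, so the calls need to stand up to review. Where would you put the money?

I'd put the money into mutant pseudoviruses, which give site-specific functional evidence for all 35 plasmas. First check how the subtype B cohort was mapped, and match its mutations and cutoffs where possible, since method differences can masquerade as subtype differences.

Choose two or three subtype C backbones that together cover your plasmas, ideally with wild-type ID50s above 100. Use N160K and K169E for the apex, N332A alone and with a neighboring glycan knockout for the V3 glycan site, N276A and N279A for the CD4 binding site, and N88A for the interface, plus an HIV-2 MPER chimera. Request existing plasmids now and validate them with reference antibodies, because construction is the likeliest delay.

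Run duplicate threefold dilutions from 1:40 with wild type alongside, using roughly 300 to 400 microliters per plasma. Require a threefold drop in two backbones, and confirm MPER hits by peptide competition.

Allow about $13,000 for mutants and assays, $3,000 for confirmation and $4,000 for repeats, with two months each for setup, screening and follow-up. Fingerprint your existing data for free as supporting evidence. Reserve gp120 depletion for ambiguous samples, and skip EM, which won't give frequencies. Extending the virus panel wins only if the B cohort was mapped by fingerprinting alone.

N332-dependent activity can survive gp120 depletion, so excluding that site on weak depletion could undercount it in either cohort. This may not happen in every cohort, so check by depleting a few of your N332 hits.

Keep mixed and unmapped donors in the denominator. With 35 donors, confidence intervals will reach about 16 percentage points either way, so promise to detect only large differences.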